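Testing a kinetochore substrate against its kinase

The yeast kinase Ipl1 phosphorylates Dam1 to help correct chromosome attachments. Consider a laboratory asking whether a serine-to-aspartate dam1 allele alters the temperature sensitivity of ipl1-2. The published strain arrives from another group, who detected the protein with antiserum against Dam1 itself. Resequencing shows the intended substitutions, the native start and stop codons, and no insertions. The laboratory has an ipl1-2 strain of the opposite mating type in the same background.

A borrowed strain needs rebuilding when its mutant protein carries a tag as well as the substitutions. The two together can behave differently from either alone, so even a tagged wild-type control leaves doubt. The warning comes from one partly unpublished case, in which net1-6cdk reportedly enhances mitotic exit defects when tagged but suppresses them when untagged.

This dam1 allele has its native ends and no insertions. It already encodes exactly the protein under study, and the published strain can be crossed as received.

Mate it to ipl1-2, sporulate, and germinate the spores at 23°C. Identify both alleles by PCR or sequencing, and confirm that the ipl1-2 single mutants are still temperature-sensitive. Plate tenfold dilutions of several independent double mutants next to their single-mutant and wild-type siblings, using temperatures that bracket the ipl1-2 limit.

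A consistently higher limit in the double mutants indicates suppression. A lower limit, where dam1 alone grows well, indicates enhancement. Either can be assigned to the substitutions without further strain construction.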